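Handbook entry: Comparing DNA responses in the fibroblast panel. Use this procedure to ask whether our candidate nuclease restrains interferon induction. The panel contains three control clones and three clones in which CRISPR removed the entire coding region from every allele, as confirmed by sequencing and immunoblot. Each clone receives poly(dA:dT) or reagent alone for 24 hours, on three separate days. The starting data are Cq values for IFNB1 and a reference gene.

When a gene is silenced by shRNA, stimulation can sometimes restore its transcript, so a null result requires a target measurement at harvest. These clones have no coding region left to express. Their existing validation holds during stimulation, and the standard comparison applies.

1. Inspect the no-template and no-reverse-transcriptase controls. IFNB1 has no introns, so contaminating genomic DNA can pass for transcript. Check also that the reference gene is steady across treatments, because any drift enters every normalized value.

2. Average the technical wells and calculate ΔCq as IFNB1 Cq minus reference Cq. Repeated wells describe pipetting precision and do not count as biological replicates.

3. Calculate induction for each clone and day as 2^−(ΔCq_stimulated − ΔCq_mock). If mock IFNB1 is undetectable, compare stimulated ΔCq values directly, since an arbitrary baseline gives an arbitrary fold change.

4. Where all groups are measurable, test the genotype-by-treatment interaction on ΔCq, accounting for clone and day. This asks whether deletion changes induction itself.

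5. Plot every clone relative to the mock-treated controls. An effect confined to one clone may reflect that clone's history.

6. Interpret the estimate with its confidence interval. Consistently greater induction in the deletion clones supports a restraining role. A narrow interval around no difference supports reporting no appreciable effect under these conditions. Saturation, redundancy and pathway bypass remain the usual limits on that statement, and a lower DNA dose addresses the first.

7. If there is an effect, re-express the nuclease. Reversal ties the phenotype to the deleted gene.

8. Use cGAMP or a STING knockout before assigning the effect to STING, because poly(dA:dT) can also activate RIG-I.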